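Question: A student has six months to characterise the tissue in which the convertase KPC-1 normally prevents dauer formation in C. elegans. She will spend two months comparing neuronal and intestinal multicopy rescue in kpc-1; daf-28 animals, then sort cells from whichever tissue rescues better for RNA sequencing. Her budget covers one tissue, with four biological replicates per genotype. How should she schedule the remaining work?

Model answer: The expensive stage rests on treating the best place to supply a protein as the place that ordinarily needs it. For a protein that can be released, a productive tissue may compensate for a deficit elsewhere, so the ranking may reflect output.

The intestine could thus win simply by being a good source of KPC-1. She might then spend her whole budget on cells whose own enzyme is dispensable.

Worm convertases sometimes rescue from tissues where their substrates are undetectable, perhaps by secretion, and in insulin-dependent dauer formation the gut can rival neurons. This rests on little evidence. Other laboratories obtain neuron-restricted rescue of different phenotypes, and the discrepancy is unexplained, so she must test her own case.

During the first two months, she should add a tissue that normally lacks KPC-1, use non-transgenic siblings as negative controls, compare expression across lines, and start building conditional alleles. Months three and four should go to single-copy rescue and to removing kpc-1 separately from neurons and intestine in daf-28 animals. She should book sequencing for month five, choosing the tissue where removal increases dauers.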